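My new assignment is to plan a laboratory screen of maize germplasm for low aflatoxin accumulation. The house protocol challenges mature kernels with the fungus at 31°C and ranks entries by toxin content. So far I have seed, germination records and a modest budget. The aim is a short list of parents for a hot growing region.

I should reserve money for a second temperature. Kernels that resist at 31°C may be fully susceptible at 35°C, while the fungus remains quite capable of contaminating them. How widespread this is remains uncertain, and the house protocol cannot reveal it.

I will screen everything at 31°C, then put every finalist and a susceptible check through both temperatures together, changing nothing else. Local storage records will tell me whether 35°C needs adjusting. Each entry will be judged by whichever of its two toxin means is worse.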